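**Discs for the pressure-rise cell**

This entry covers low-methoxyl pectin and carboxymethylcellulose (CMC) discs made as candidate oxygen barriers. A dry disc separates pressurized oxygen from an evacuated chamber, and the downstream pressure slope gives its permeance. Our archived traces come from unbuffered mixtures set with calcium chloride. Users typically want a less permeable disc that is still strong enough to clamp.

1. Replace the chloride with equimolar calcium propionate or acetate. Chloride pulls the pH down to pectin's pKa, about 3.5, where half the carboxyls carry no charge. These weakly basic salts raise ionization to roughly 90–95%, and the improved oxygen barrier probably comes from extra calcium bridging.
2. Weigh 354 mg anhydrous propionate or 334 mg acetate monohydrate into 25 mL water. Either supplies 1.9 mmol calcium. Simply adding more can crack discs.
3. Dissolve 3.0 g pectin in 50 mL water at 80 °C and add plasticizer. Dissolve 0.9 g CMC in 25 mL at 70 °C.
4. Combine the polymers at 75 °C, add the salt slowly with vigorous stirring to avoid lumps, and mix for 30 minutes.
5. Cool and confirm pH 4.4–5.0, since a value near 3.5 means much of the pectin is still protonated.
6. Spread with a 1.2 mm blade gap, because viscosity may double. Dry for 18 hours at 40 °C.
7. Run replicate chloride controls, as the gain is not consistent across labs. Compare permeance multiplied by thickness, and verify separately at service humidity, because moisture weakens the barrier.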